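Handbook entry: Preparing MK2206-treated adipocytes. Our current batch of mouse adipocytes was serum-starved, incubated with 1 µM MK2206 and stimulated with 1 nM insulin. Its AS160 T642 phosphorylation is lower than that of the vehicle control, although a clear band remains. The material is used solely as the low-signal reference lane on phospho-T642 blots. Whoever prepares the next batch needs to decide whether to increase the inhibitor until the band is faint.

Chasing a blank band causes overdosing when the aim is to block Glut4 translocation, which can stop while considerable phosphorylation persists. That work needs a dose chosen from surface Glut4 and verified by Akt2-W80A rescue. Here the band itself is the product, so titrate by blot as usual.

1. Compare vehicle with 0.1, 0.3, 1, 3 and 10 µM MK2206, holding insulin and timing constant, because both can shift the dose required.
2. Include unstimulated cells, so that you can recognize basal phosphorylation.
3. Lyse on ice with phosphatase inhibitors, since phosphate lost during handling would mimic inhibition.
4. Normalize phospho-T642 to total AS160 on unsaturated exposures, so that underloading cannot pass for suppression.
5. Adopt the lowest concentration that gives a reliably faint band. If the signal plateaus, stop increasing the drug and consider phosphatase-treated lysate instead.
6. Check each batch beside its stimulated control, because results with this inhibitor vary between laboratories.
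7. Label the tubes as blot references, since this titration establishes no dose for trafficking experiments.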